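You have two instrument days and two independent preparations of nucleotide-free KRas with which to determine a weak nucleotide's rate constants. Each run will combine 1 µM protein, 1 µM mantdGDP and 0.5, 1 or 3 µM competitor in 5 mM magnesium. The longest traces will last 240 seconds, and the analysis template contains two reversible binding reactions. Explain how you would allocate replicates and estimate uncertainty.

Model answer. Every replicate will pass through the same untested model. An error in its structure pushes each estimate the same way, so agreement between repeats cannot reveal it. In tumour imaging, likewise, a fit that disallows a rising background forces stray lamp light into the marker estimate and residuals, however often the tissue is imaged.

This template assumes that all the KRas can bind immediately. Any that cannot would be treated as holding competitor, so I could obtain narrow error bars around an inflated on-rate.

Nucleotide-free KRas can have a slow phase of its own, probably because 20–30% exchanges slowly out of a non-binding state. Since this must be tested in each preparation, I would give each its own day, beginning with replicate 240-second traces without competitor, followed by equal numbers at each concentration. I would fit the controls to one-step binding by numerical integration, because a double exponential can merely mimic the ordinary equimolar tail. Given an extra rise, I would add reversible conversion, starting at equilibrium with the competent fraction free, and fit that preparation's traces together. Only then would I estimate uncertainty from repeated shots and compare the two preparations.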